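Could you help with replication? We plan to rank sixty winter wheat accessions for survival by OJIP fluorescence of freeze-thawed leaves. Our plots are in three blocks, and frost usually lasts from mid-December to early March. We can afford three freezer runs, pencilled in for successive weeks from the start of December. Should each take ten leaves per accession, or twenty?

Before counting leaves, notice that all your replicates share the same short history. Prior conditions leave a state that a standard test doesn't reset, and replication can't average it away. Haemophilus bacteria from a heme-poor starter culture, for example, can grow normally yet yield erratic RNA, probably because their reserves are running out.

Your starter culture is the field. Newly hardened leaves look ready, but usually track survival weakly, perhaps because their membranes haven't yet been through enough freezes. Extra leaves would only measure a poor predictor more precisely.

Move the runs to February, after weeks of frost and before spring growth, and take ten undamaged leaves per accession across the blocks. For each date separately, correlate accession means of RC/CSo and RC/CSm (reaction-centre density), TRo/CS (trapping) and ETo/CS (electron transport) with DIo/CS (dissipation). All four should be negative, typically −0.4 to −0.8. If signs are positive or mixed, resample later. This screen was derived retrospectively, so confirm your key selections by regrowth tests.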